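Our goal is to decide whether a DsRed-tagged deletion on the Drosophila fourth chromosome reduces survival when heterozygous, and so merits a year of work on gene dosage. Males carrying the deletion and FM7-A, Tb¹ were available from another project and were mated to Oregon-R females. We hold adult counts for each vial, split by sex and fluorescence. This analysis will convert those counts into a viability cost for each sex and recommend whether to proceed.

These counts arise from two successive processes, segregation in the father and survival of his offspring, and FM7-A can affect both. It is a translocation whose large piece, Ts(1), lacks the X tip and rDNA. Those lie on an unmarked fourth, Ts(4), without which balancer males die. Our fathers were therefore Ts(1)/Y; Ts(4)/deletion, and their fluorescent daughters normally lack one X tip as well as carrying the deletion.

Even for a harmless marker, the fluorescent fraction of daughters is p = tv/(tv + 1 − t). Here t is the marker's share of Ts(1) sperm, and v is those daughters' relative survival. Rough guesses of one half for each give one third, which would mimic a female-specific dosage effect. Sons are no safe control, since Ts(4) might segregate away from the Y and enrich them for DsRed. That possibility is untested.

We will report the existing counts by sex without assigning a cost to the deletion. The decision will rest on new crosses using deletion males from a line never crossed to FM7-A, alongside a neutral fourth-chromosome DsRed control. We will proceed only if deletion carriers are underrepresented relative to that control.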